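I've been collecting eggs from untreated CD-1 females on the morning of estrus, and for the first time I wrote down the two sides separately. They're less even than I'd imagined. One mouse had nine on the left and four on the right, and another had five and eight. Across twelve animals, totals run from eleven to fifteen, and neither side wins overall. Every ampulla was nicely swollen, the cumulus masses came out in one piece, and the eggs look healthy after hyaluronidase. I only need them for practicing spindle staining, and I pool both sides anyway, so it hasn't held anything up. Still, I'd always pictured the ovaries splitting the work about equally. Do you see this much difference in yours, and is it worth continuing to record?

That much difference is normal, and I wouldn't keep recording it for spindle practice. I don't have animals of my own to compare, but your numbers are about what chance predicts.

The total is regulated by hormonal feedback shared between the ovaries, and nothing makes the two sides divide it evenly. If each of thirteen eggs is equally likely to come from either side, you get a split of nine and four or wider about 27% of the time, and eight and five or wider about 58% of the time. Among twelve mice, you would expect around three to look as lopsided as your first example.

Totals of eleven to fifteen are right for CD-1 females, and the swollen ampullae, intact cumulus masses and lack of a consistently favored side all suggest that your recovery is good. Separate counts would become useful if you ever treated or operated on one side. Until then, carry on pooling and just note the total.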